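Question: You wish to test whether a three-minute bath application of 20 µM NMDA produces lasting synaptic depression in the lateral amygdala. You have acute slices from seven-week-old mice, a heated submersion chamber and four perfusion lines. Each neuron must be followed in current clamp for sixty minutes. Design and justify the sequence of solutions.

Model answer: The design needs a brief exposure in thick tissue to an agent whose effect is regenerative. Such agents escape slowly, and responding cells may remain active on what is left, so withdrawal alone is an unreliable ending.

NMDA depolarizes neurons, which relieves magnesium block and admits more current. This loop is the probable reason why washout alone leaves some young adult hippocampal neurons irreversibly depolarized at this dose. Amygdala neurons may share the problem, in which case survivors would misrepresent the population.

I would therefore start from the hippocampal sequence, which preserves depression. Record the baseline in saline with 1.3 mM magnesium and 1 mM ascorbate, apply NMDA in it, switch immediately to 100 µM of the antagonist APV for five minutes, and return to saline. Controls receive only APV. A pilot should count unrecovered cells in both groups to establish whether this works in amygdala.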